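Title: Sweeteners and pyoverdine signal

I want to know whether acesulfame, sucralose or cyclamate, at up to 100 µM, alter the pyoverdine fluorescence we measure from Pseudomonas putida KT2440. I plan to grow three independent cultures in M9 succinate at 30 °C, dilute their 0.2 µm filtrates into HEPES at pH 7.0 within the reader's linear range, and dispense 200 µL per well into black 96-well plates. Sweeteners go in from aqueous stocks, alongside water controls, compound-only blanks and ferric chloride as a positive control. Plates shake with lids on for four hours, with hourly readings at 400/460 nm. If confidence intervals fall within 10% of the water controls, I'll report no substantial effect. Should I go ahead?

Fluorescence at 400/460 nm reports the pyoverdine chromophore, whose brightness depends on protonation and metal binding. An added compound could also change the reading by absorbing light or emitting its own. Acesulfame absorbs in the ultraviolet, at roughly 230 nm, while sucralose and cyclamate have no chromophore near either working wavelength. Optical screening at 100 µM should therefore be negligible, and the compound-only blanks would expose fluorescent impurities.

A pH shift could imitate quenching, but sucralose is neutral and the usual salts of the other two should barely disturb HEPES at these concentrations. Their potassium or sodium counterions add little to the salts carried over from M9. Iron contamination is also an unlikely explanation: even ten parts per million in a solid would contribute, as a rough estimate, only a few nanomolar. Changes in growth or pyoverdine production cannot contribute because filtration removes the cells.

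A flat result could mislead if the signal were unable to respond, for example through detector saturation or because most of it came from another fluorescent metabolite. Dilution into the linear range addresses the first possibility. Strong quenching by ferric chloride addresses the second, showing that the signal behaves like iron-free pyoverdine and that a decrease is detectable. Evaporation and bleaching should be small with lidded 200 µL wells and hourly readings over four hours, and the water controls share any drift or condensation.

None of these risks appears large enough to justify a change, so go ahead as planned. Intervals within 10% of the water controls would support, with good confidence, no substantial effect on the measured pyoverdine fluorescence at these concentrations and over this period.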